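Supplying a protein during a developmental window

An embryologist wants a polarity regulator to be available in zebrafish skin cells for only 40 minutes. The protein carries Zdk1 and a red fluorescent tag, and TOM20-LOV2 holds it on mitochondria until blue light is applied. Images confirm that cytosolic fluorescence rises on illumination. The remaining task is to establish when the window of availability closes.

The usual approach is to close the window a few minutes after the lamp goes off, since LOV2 resets within tens of seconds. This overlooks the need for accessible anchors and mobile cargo. Plain TOM20-LOV2 is prone to aggregation, and a protein that left it readily may linger in the cytosol, leaving the window open.

The endpoint must therefore be measured. Apply the whole 40-minute exposure in a pilot, then follow single cells through half an hour or more of darkness. Using bleach-corrected cytosolic intensities, divide the fall in darkness by the rise in light. A ratio near one, with fluorescence back on mitochondria, indicates recapture. Inspect the images for aggregates as well.

If return is incomplete, place moxBFP between two coiled-coil linkers separating TOM20 from LOV2. Image that tag last, because exciting it activates LOV2. Even this anchor may fail in roughly half of cells, so collect at least twice the required number, analyze those that recover and report exclusions.

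These expectations rest on one cargo in one human cell line. Complete recapture in the embryo pilot would justify keeping the original anchor.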